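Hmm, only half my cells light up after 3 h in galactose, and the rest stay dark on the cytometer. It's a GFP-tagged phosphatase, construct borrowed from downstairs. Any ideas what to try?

My first guess is uneven GAL induction, especially if the cells came straight from glucose. Pregrow overnight in selective 2% raffinose, add 2% galactose in log phase, and sample at 3, 6 and 8 h. If the dark fraction persists, check these:

- The plasmid may be getting lost, particularly a 2-micron one. Compare colony counts on YPD and selective plates, and move to a CEN or integrated version if many have lost it.
- The phosphatase may be toxic, favouring non-expressers. Retransform, test several fresh colonies, and add propidium iodide to exclude dead cells.
- Your strain may induce poorly, as gal2 mutants do, so check the genotype.
- The promoter may be the truncated GALL, whose weak, uneven output can leave cells near background. Check the map, and if so, try full-length GAL1.

Run GAL-driven GFP alone alongside. If that is also split, suspect the induction or vector rather than the phosphatase.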